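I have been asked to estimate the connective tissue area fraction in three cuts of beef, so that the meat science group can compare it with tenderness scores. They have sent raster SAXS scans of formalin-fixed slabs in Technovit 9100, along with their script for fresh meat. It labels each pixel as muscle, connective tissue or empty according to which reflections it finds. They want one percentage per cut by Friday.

A quick run could report almost no connective tissue in any cut and call good muscle empty. This resin can abolish collagen's periodic reflections with the collagen still present, while the muscle reflections survive outside the script's windows. I cannot assume that gristle keeps its peaks because it is tough.

I will repair the labels before counting them. For muscle, I will divide the native positions by 0.7, giving starts near 0.25 and 0.43 nm⁻¹. After refining these on summed equatorial sectors, I will fit two broad Gaussians plus background per pixel, checking for a √3 position ratio and scattering across the fibres.

For collagen, I will first search summed meridional profiles at q = 2πn/D, with D around 64–67 nm. If there are no orders, the percentages must come from another measurement, such as collagen staining. Counting every peakless pixel as connective tissue would also mislead, because muscle can lack peaks too.

These expectations rest on very little material, so I will request fresh meat from the same source as a check.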